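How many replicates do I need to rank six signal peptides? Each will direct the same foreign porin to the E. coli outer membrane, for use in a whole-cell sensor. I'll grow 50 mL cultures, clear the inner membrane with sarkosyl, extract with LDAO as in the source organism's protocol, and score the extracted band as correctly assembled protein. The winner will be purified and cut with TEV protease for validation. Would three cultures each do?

Before counting cultures, look at what the score passes through: every sample gets a preparatory wash before the extraction you measure. If a wash makes good protein insoluble, replication can't reveal it, because each repeat suffers the same treatment. In your screen, sarkosyl could push all six scores towards background. You would be ranking faint remnants, and might reject every construct as unable to assemble the porin.

This is a real possibility. After sarkosyl, a porin produced in E. coli can stay insoluble even in a detergent that releases it from untreated membranes, and a protocol's success in the source organism is no guarantee. Many porins fractionate normally, and the one known exception behind this advice is unexplained, so run a pilot first.

Split total membranes from one well-expressing construct, and give half the sarkosyl wash. Extract portions of each half with your LDAO, 1% SB3-14 and 5% Elugent. Blot equivalent amounts of the wash, extracts and pellets. Keep sarkosyl if recovery is good, and otherwise use the best direct extraction, confirming folding on purified protein with unheated and boiled samples. Test TEV cleavage now too, as SB3-14 can stop it. Then start with three independent cultures per peptide, and let their scatter tell you whether you need more.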